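Dear Tomas,

A radiochemist would naturally suppose that eluting fluoride with a neutral salt keeps a labeling reaction gentle. Yet the salt probably displaces basic ions from the cartridge, and on heating, an amino acid ester can lose its handedness while gaining its label.

A peptide chemist trusts tertiary amine bases just as readily, although their trace aldehydes attach to amino termini. Both get unrequested chemistry from a routine step, with products that are easily misread.

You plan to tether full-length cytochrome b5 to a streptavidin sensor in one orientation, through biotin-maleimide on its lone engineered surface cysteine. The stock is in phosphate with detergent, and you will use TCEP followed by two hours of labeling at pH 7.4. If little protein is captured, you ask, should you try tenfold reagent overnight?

That incubation would be your routine step, with lysines as the unintended reactants. Maleimide dyes label them overnight, and I suspect that biotin-maleimide will too. Capture would rise and partners might still bind, but your supposedly aligned protein would face several ways. Unlike the aldehyde, this reagent can't be scavenged away, because you need it.

Look at the reduction instead. Without reductant in storage, b5 cysteines can join into dimers that TCEP fails to separate, and we don't know why. Try 10 mM DTT for 30 minutes, and see that a nonreducing gel shows only monomer. Desalt fully and add fivefold reagent at once for two hours. Then map the tryptic peptides, allowing for biotin on amines, and load the sensor only if it is confined to cysteine.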